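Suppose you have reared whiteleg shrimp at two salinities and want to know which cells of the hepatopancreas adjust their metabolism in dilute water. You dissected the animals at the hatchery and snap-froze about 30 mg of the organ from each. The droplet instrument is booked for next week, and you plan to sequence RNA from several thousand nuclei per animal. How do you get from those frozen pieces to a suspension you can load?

What should catch your eye is that this delicate organ has been frozen. As it thaws in buffer, its nuclei come free. If you follow the usual recipe, mincing for five to ten minutes in 0.03% Tween-20, the detergent works on bare nuclei and can ruin them. So leave it out, and skip any lysis incubation.

Make a stock of 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. Mix 2 mL with 20 µL of 2% BSA and 1.86 mL of nuclease-free water. Drop your frozen piece into 1 mL of this on ice. Snip for one minute, then pipette for 30 seconds each with a P1000 and a P200.

Strain at 40 µm and then 20 µm to protect the channels, rinsing with another millilitre. Add 3 mL of wash, which is half-strength stock with 40 U/mL RNase inhibitor. Spin at 500 g for five minutes at 4°C and resuspend in 600 µL of wash.

The evidence is only qualitative, so stain a practice sample first and look for smooth, unbroken nuclei.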